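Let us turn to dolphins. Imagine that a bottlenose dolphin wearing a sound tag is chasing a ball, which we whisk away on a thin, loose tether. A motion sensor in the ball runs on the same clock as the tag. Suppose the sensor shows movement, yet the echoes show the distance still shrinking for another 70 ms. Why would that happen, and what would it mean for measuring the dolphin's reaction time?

Any target must gather speed before it outruns its pursuer. In porpoise rigs with slack lines, limited evidence shows that the sensor can lead the range reversal by about 100 ms, enough to double a latency. Whether that gap is mostly unnoticed tightening and rotation or detectable movement remains open. For our dolphin, then, the risk is that sensor timing overstates latency while reversal timing understates it. So stack the echoes click by click, find where range or level first leaves its trend, and report latency from sensor onset, that first change and the reversal.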